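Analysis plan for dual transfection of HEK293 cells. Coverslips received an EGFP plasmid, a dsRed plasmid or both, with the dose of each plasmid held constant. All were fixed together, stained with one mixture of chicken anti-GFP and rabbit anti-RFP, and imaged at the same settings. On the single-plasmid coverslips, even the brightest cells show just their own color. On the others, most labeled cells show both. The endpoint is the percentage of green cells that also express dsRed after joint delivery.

We will take the observed overlap as co-expression. That reading fails when an anti-RFP antibody recognizes EGFP as well, making cells without dsRed look double-positive. Here, the EGFP-only coverslips went through the full stain and stayed red-negative even at high expression, which excludes the problem under these conditions. We will therefore segment the cells, set each channel's threshold from the coverslips lacking that reporter, and divide double-positive cells by all green cells. Percentages will be summarized across independent transfections, with no correction or further staining.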